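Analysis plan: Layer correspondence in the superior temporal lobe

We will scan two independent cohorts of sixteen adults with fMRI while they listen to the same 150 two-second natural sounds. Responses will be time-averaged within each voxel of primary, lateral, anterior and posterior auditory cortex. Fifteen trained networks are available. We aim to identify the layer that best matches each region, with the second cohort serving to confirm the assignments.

Both cohorts hear identical sounds, so close replication of group-averaged depths across networks and regions is expected under either regression or representational similarity analysis (RSA). In such data, however, these metrics agree only weakly. Confirmation under just one would overstate our certainty, so we will apply both to every participant.

Cross-validated ridge regression on time-averaged activations will select each voxel's layer by noise-corrected explained variance, followed by the regional median. For RSA, we will z-score units and voxels, calculate one minus Pearson correlation for all sound pairs, and select the layer whose dissimilarities have the highest Spearman correlation with the region's. Choices will become relative depths from 0 to 1, averaged within cohort.

Across the 60 network-region pairs, we will correlate depths between cohorts for each metric, and then between metrics. Agreement well below both reliabilities will indicate method dependence, without identifying a correct metric.

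Regional contrasts will be paired within network and tested separately per metric. Only contrasts supported by both, potentially just non-primary deeper than primary, will enter our conclusions.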